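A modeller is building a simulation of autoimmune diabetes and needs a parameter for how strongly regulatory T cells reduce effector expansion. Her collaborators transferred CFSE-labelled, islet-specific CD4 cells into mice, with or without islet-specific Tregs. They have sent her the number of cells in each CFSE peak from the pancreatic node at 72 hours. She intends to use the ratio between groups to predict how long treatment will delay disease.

Start with what fills a node. Its responder count is

L = A + B − D − E,

where A is cumulative arrivals, B is cells added by division, D is deaths and E is exits. With arrivals and deaths equal, the Treg-minus-control difference is ΔL = ΔB − ΔE.

Suppression makes ΔB negative. Antigen-specific Tregs also appear to retain divided cells, making ΔE negative. Whenever exits fall more than production, ΔL is positive despite suppression.

The expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ) for Nᵢ cells in generation i, inherits this bias because emigrants enter neither sum.

Separating B from E requires following the emigrants over time. Obtain absolute responder counts and dye profiles from the pancreatic node, spleen, pancreas and a non-draining node on consecutive days, initially 3, 4 and 5, using at least three to five mice per group daily. Fit the parameter to these together. Lower counts across sites, less dilution and unchanged Annexin V staining support reduced division.

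Evidence for retention is indirect. To check, push E towards zero with FTY720 in both groups and see whether the deficit persists.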